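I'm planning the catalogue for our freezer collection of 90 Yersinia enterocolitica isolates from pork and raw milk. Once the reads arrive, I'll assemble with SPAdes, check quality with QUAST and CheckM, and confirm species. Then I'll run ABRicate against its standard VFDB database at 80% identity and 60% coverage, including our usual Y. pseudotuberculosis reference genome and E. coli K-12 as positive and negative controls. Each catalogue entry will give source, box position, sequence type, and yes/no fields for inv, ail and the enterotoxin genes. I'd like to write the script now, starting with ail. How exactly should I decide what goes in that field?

Where could a real ail gene get lost? It is chromosomal, so plasmid loss during storage will not remove it. It is only about 540 bases long, so a good assembly should usually hold it whole. Could a relative such as ompX be counted instead? That is unlikely at 80% nucleotide identity.

What happens at the database step? ABRicate compares DNA against the VFDB core set, which holds representative sequences rather than every species' version. Ail differs substantially between Y. enterocolitica and the Y. pestis and Y. pseudotuberculosis pair. I would expect a match across that divide to risk failing the 80% cutoff. If the installed entry comes from that pair, true carriers could silently become negatives. I am not sure which entry your copy holds.

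Would the controls reveal this? No. Y. pseudotuberculosis would match, and K-12 would stay negative. Would the results look odd? Probably not, since food isolates are often biotype 1A, which usually lacks ail. A whole column of false negatives could look believable.

Should I lower the cutoff? That would admit more distant relatives without establishing the right target. A reference from the same species is cleaner, and I am confident it removes this risk.

So I would fill the field from a small custom ABRicate database containing ail from Y. enterocolitica 8081. Use a known ail-positive Y. enterocolitica genome, such as the O:3 strain Y11, as the positive control, and stop the script if it fails. Write yes for a hit to that reference with at least 80% identity and 60% coverage. Write no when an assembly that passed your quality and species checks has no such hit. The field then records gene detection, which alone does not establish pathogenicity.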